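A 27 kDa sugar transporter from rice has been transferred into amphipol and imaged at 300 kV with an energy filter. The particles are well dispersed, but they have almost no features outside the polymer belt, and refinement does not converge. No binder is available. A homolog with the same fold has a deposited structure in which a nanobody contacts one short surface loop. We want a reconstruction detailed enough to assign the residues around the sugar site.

A reconstruction averages particles after alignment. If an attached marker dominates that alignment, any motion between marker and target becomes blur.

Let the target lie a distance L from a hinge with angular standard deviation θ, in radians. Its sideways spread is approximately σ = Lθ. For Gaussian motion, the amplitude at resolution d along that direction is multiplied by exp(−2π²σ²/d²).

With L = 50 Å and d = 3.5 Å, a spread of half a degree retains about three quarters of the amplitude, whereas two degrees retains about one percent. Added mass is therefore useful only if the joint is stiff, whatever the microscope or surfactant. BRIL junctions can bend even when predicted to be continuous helices. A nanobody gripping a short, well-supported loop can move less, which leads to the following procedure.

1. Take the homolog as the epitope donor, after confirming that its nanobody binds mainly that one loop.

2. Check that the target's equivalent loop is similar in length, poorly conserved among orthologs and tolerant of mutation. If it matters for function, or the epitope spans several loops, fall back on BRIL.

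3. Superpose the donor complex on a target model and exchange the whole epitope-bearing segment. Cross over where the backbones agree and preserve helical register. Add no linkers, since they would increase θ.

4. Mutate nearby positions to restore the donor's loop supports and nanobody contacts.

5. Supply the mass with NabFab, a universal anti-nanobody Fab. Copy the Fab-contacting framework residues from TC-Nb4 into the nanobody, leaving antigen contacts intact.

6. Add the anti-Fab nanobody that stiffens the elbow, and confirm that all four proteins coelute before freezing.

The experimental basis is one carrier-fold protein, so success with this fold is uncertain. Compare expression and transport with wild type, and judge pilot data by the transporter's helices, since a sharp Fab says little about θ. Check the conformation against any map made with another marker, and never interpret the transplanted loop as native.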